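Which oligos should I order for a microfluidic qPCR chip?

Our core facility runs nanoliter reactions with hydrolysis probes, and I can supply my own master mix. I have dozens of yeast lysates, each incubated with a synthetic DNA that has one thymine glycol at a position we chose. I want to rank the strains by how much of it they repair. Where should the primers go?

Most people would flank the site, but polymerase slips past thymine glycol often enough to obscure weak repair, on chips as in tubes. Instead, run one primer over the damage: an A sits opposite it, followed by exactly one more base at the 3′ end. That hinders damaged templates more than stopping before or at the lesion, so expect a delay of around five or six cycles. Choose plain Taq, because proofreading mixes leave about one. This optimum may vary with sequence, so compare −1, 0, +1 and +2 endings on your chip using pure damaged and undamaged DNA.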